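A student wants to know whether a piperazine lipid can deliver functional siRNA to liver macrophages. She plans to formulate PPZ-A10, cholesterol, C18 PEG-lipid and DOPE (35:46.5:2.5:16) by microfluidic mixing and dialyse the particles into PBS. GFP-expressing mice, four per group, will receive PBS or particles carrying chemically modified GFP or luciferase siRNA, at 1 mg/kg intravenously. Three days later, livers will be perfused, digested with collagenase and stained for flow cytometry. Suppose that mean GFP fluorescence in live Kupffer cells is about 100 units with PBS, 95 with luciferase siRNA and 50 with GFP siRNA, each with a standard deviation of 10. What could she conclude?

Ionizable lipid nanoparticles are endocytosed and become positively charged as the endosome acidifies, releasing some of their siRNA into the cytosol. There, the guide strand directs RISC to cleave complementary mRNA. Fluorescence then falls as existing GFP turns over, and with a protein half-life of roughly a day, three days is long enough to see this. Sequence-specific loss of GFP therefore reports functional delivery as well as uptake.

Could the particles simply be stressing Kupffer cells and lowering their GFP expression? If so, the luciferase particles should do the same, since they have the same lipids and dose. That group reads 95 against 100 for PBS, a difference well within the scatter, and dead cells are excluded from the measurement. Particle toxicity cannot reasonably explain a fall to 50.

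The informative comparison is between the two siRNAs. Their difference is 45 units, with a standard error of about 7 for four mice per group, giving a t value near 6.4 and p < 0.001.

She can conclude that **this PPZ-A10 formulation delivers functional siRNA to Kupffer cells in vivo**. A single intravenous dose of 1 mg/kg produces sequence-specific silencing, lowering mean GFP fluorescence at three days by about 47% relative to the luciferase control and 50% relative to PBS.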